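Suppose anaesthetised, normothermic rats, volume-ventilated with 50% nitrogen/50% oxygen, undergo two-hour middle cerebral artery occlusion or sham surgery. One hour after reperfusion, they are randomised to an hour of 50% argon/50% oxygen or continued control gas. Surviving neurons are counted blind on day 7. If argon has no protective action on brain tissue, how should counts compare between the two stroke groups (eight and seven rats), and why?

Argon is denser and more viscous than nitrogen, which raises the question of whether the two groups will be ventilated equally. Arterial carbon dioxide strongly affects cerebral blood flow, and hypoxaemia worsens ischaemic injury, so a substantial difference in blood gases could change neuronal survival without any action of argon on the brain.

For that to happen, the substitution would have to change alveolar ventilation or oxygen uptake appreciably. Half of each mixture is oxygen, giving mean molecular masses of about 36 and 30, so the argon mixture is only about 20% denser, and its viscosity is roughly 10–15% higher. Airway resistance will rise modestly, but a volume-controlled ventilator delivers the set tidal volume at a slightly higher pressure. Carbon dioxide clearance should be essentially unchanged, and 50% oxygen will keep haemoglobin almost fully saturated in both groups. An hour of this small physical difference is very unlikely to affect how many neurons are alive a week later.

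The main determinants of injury are also shared. Both groups undergo two hours of occlusion under anaesthesia at normal body temperature. Randomisation after reperfusion means that initial stroke severity differs only by chance, and blind counting keeps expectations out of the measurement.

The two stroke groups should therefore have similar surviving neuron counts, with both below the shams in the affected striatum and cortex. Their means will not be identical, because injury in this model varies considerably and groups of eight and seven leave noticeable sampling error, but the difference could go either way and will usually be statistically non-significant. Without a protective action, argon simply replaces nitrogen as the gas diluting the same amount of oxygen.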